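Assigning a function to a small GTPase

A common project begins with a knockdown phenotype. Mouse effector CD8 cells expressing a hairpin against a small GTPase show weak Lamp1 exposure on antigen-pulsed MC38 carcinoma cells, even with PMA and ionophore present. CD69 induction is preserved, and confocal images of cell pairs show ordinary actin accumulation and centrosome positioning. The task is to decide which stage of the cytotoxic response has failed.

First separate the secretion caused by the drugs from the secretion added by targets. Prepare wells containing medium, drugs (initially 10 ng/mL PMA and 1 µM A23187), targets across an antigen titration, or drugs and targets together. Repeat with 10 µg/mL LFA-1-blocking antibody and with an isotype. Read Lamp1 and CD69 at 90 minutes, then compute:

Target contribution = Lamp1 (drugs and targets) − Lamp1 (drugs).

A selectively diminished contribution points towards contact. A diminished response to drugs alone points towards secretion, but only if the control response is clearly measurable.

The subtraction matters because bypassing the TCR leaves the requirement for integrins in place. Reading failed rescue as an exocytosis block overlooks this. Loss of talin, which couples integrins to actin, impairs degranulation while sparing synaptic actin and centrosome polarisation.

Images of pairs also exclude every cell that failed to attach. Combine distinctly labelled effectors and targets 1:1, centrifuge at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Conjugation equals double-positive flow events divided by total T cell events.

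Then compare peptide-MHC beads with beads bearing both peptide-MHC and ICAM-1. Separate beads for each ligand give no enhancement. If the knockdown loses the enhancement, the LFA-1 pathway is implicated. Follow up any integrin lead with ICAM-1 adhesion assays and DNA tension probes, since binding can persist without pulling. Whether force matters independently of attachment is less firmly established.

Laboratories have obtained mixed results, and most evidence concerns cultured mouse cells, so confirm how your own controls respond to drugs and blockade. Check target ICAM-1 as well, because ineffective LFA-1 blockade cannot exclude other integrins.

Granule transport, docking and fusion become the priority once contact is shown to work. Until then, describe the GTPase as necessary for efficient target-induced degranulation despite TCR bypass, with adhesion, delivery and fusion unresolved.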